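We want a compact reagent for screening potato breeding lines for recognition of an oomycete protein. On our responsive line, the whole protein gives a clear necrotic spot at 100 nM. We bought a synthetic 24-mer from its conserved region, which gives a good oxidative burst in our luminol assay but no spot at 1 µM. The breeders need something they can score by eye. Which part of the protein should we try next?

Data like these arise from two assays with different demands. Luminol detects a burst within minutes, whereas a spot develops over days. A free peptide can pass the first test and fail the second even when its sequence kills tissue on a carrier. Poor stability or altered conformation might explain this, but neither is established. Moving elsewhere now could mean discarding the right region.

Express those exact 24 residues in E. coli behind a His tag and maltose-binding protein (MBP), along with a version carrying four native flanking residues per side. Purify both on nickel resin, leave them uncleaved, and confirm their masses. Infiltrate at 1 µM beside the free peptide, identically purified MBP and the full-length fusion. Score on days two to five in three independent experiments.

This comparison matters because the effect is documented in just one fungal protein family. If a short fusion produces spots and MBP does not, make further truncations as fusions and give the breeders the reagent with its carrier attached. Reserve the synthetic peptide for luminol assays.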